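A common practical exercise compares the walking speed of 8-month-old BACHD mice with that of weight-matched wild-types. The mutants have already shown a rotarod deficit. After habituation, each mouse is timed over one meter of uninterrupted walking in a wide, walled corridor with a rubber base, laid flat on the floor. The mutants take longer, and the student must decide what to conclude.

Completion times can mislead when sliding, poor braking or escape from a height can shorten them. This may be why BACHD mice aged 2 to 12 months, and young N171-82Q mice, can outpace controls on elevated apparatus despite rotarod deficits. Such findings vary among laboratories, and call for error counts and a pilot for each model, age and task.

This corridor is level, offers good grip and lies on the floor, so the ordinary reading holds. Average each animal's runs, compare genotypes with a two-sided test, and report a reliable increase in time as slower walking.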